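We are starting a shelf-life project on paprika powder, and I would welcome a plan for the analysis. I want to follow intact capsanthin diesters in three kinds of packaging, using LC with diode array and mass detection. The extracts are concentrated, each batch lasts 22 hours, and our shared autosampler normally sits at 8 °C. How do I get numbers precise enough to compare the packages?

Your most important decision is to raise that autosampler to 20 °C. Very apolar carotenoid esters can slowly leave a cold solution, even one containing MTBE, and the missing signal would look like pigment lost on the shelf. For zeaxanthin dipalmitate, losses can be on the order of 10% an hour. Crystallization is only the presumed mechanism, and your esters may differ, so proceed as follows.

1. Guard against oxidation by extracting with 0.1–0.2% butylated hydroxytoluene present, and keep the residues dry at −20 °C.
2. Redissolve just before loading in one part MTBE followed by two parts ethanol, then filter.
3. Sample your most concentrated vial hourly across 22 hours. Regress each area on time to get percent drift per hour, 100 × slope / intercept.
4. If a mass signal falls, look at 450 nm. A parallel fall argues against an ionization problem.
5. Bring that vial to room temperature, mix, and reinject. A rebound points to precipitation, so dilute or add as much MTBE as peak shape permits.

Then set precision limits from your own replicates.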